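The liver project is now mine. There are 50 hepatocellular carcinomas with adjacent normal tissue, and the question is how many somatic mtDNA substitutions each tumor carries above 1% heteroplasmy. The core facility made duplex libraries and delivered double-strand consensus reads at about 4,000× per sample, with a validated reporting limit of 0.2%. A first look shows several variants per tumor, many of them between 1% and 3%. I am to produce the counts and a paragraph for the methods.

Several calls per tumor just over 1% would worry me in ordinary bulk genomes. There, systematic errors can get past great depth, two callers, a matched normal and a requirement for reads in both directions, leaving a surplus of T>G. I would stay at 5% until the spectrum of the lower calls justified including them.

These are duplex consensus reads, though. Each base was accepted only when copies of both strands of the same original molecule agreed. That is far stronger than seeing forward and reverse reads from unrelated molecules, and it removes nearly all errors from sequencing, amplification and single-strand damage. It is the kind of data I would order to settle doubtful low calls. The assay also has its own validated limit, and 1% is five times that. Borrowing a 5% cutoff would only throw away mutations I was asked to count.

So I can do this in the usual way.

First, I'll confirm the sample pairings and check consensus coverage along the genome, applying the facility's standard mask for poorly aligned sites. At 4,000×, a 1% variant is represented by about 40 original molecules, which is ample.

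Second, I'll calculate each variant's fraction as mutant consensus reads divided by all consensus reads at that position.

Third, I'll compare each tumor with its normal, remove inherited and shared variants, and keep the tumor-specific substitutions above 1%.

Fourth, I'll count them per patient, including any zeros, and report the mean, median and range together with a histogram of fractions. Variants between 1% and 3% go in with all the others.

The methods paragraph will give the library type, consensus depth, reporting limit and counting cutoff. I'll also note that anyone comparing our burden with another dataset needs to apply the same cutoff to both.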